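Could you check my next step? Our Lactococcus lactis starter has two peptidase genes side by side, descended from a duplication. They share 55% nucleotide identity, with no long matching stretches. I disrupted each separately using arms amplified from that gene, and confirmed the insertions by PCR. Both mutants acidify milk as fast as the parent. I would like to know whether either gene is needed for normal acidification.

You can read these results at face value. Unchanged knockouts mislead when one cassette can enter either of two identical copies, because every recovered clone may have lost the same one. Your genes are too different for their targeting arms to be interchangeable, and you have a confirmed mutant of each. Neither is individually required at the resolution of your assay.

Next, build the double mutant and run replicate milk pH curves beside both singles and the parent. If only the double is slow, the genes probably cover for each other, which you can check by restoring each one.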